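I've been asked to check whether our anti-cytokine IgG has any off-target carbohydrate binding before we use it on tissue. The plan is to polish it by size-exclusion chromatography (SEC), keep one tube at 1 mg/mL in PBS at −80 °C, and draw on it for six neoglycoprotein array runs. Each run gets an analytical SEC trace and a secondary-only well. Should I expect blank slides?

One tube and six runs means that the reagent gets stressed again before every measurement, while my quality check reports only its size. I tend to picture a damaged protein as a weaker one. But damage can also make it stick to new things, probably through clumping or partial unfolding, and a binding assay may see a change that a sizing method misses.

Here the stress is freezing and thawing in bare PBS. So I can't count on blank slides, even if the antibody has no real glycan partner. A few spots may light up and strengthen in later runs. Because most of the slide would stay dark, I'd read that as selective cross-reactivity and reject a good reagent.

Unprotected freezing can give IgG false array signals with a normal SEC trace, so I'll change the storage. I'll measure the concentration and profile an unfrozen portion straight away. The rest gets one volume of 1 M trehalose per four of antibody, giving 0.2 M, before it first freezes. Then it goes into 20 µL aliquots, frozen quickly and each thawed once. I'll judge their condition on the slide, watching the damage-prone dinitrophenylated BSA and Kdo trisaccharide spots, and I'll distrust any signal that the unfrozen portion lacks.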